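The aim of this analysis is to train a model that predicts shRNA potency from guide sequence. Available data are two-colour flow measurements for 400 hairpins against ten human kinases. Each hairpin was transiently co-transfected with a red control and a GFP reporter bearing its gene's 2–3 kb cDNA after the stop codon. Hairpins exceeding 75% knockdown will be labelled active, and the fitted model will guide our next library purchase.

Labels will be remeasured before training. Inserts this long can hide good knockdown, particularly at sites distant from GFP, so the model would learn from false negatives.

We will subclone each cDNA as separate 400–650 bp sense fragments immediately behind GFP's stop codon and assay hairpins on their matching fragments. Knockdown will be the percentage fall in green/red ratio from that fragment's empty-vector control.

The distance effect is too scattered to correct numerically. Since supporting evidence is limited, we will check for remaining position trends and verify some labels against native transcripts.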